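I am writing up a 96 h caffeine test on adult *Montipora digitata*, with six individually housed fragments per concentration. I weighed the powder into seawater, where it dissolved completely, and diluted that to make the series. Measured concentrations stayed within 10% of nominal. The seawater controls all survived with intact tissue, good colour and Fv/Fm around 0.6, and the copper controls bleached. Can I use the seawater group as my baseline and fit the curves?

Yes, you can. A healthy appearance can mislead when controls contain the carrier dimethylformamide, which can trigger ejection of digestive filaments below the usual 100 µL/L limit without affecting survival, tissue, colour or Fv/Fm. You dissolved your caffeine directly in seawater, so that source of stress is absent.

Use the seawater group as your baseline, and fit mortality and bleaching against concentration in the ordinary way. Report the LC50 and bleaching EC50 with confidence intervals, where your range supports them, and draw your conclusion from the lower value.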